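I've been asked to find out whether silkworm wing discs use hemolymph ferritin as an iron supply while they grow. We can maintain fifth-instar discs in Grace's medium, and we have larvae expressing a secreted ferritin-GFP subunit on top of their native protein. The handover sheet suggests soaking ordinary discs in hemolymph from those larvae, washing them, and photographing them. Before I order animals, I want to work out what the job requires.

I'll start with the arithmetic: label per iron atom equals tags per carrier divided by iron atoms per carrier. A few GFPs on a cage holding up to 4,500 atoms gives around 1:1,000, whereas tagged transferrin is near 1:1. Discs could receive plenty of iron and stay dark. GFP might also mask a binding surface, which antibody amplification wouldn't fix. Both possibilities are unproven, but I need to measure delivery itself.

1. My most important choice is the recipient. It must be short of iron yet traffic vesicles normally, because a replete disc has nothing to recover from. I'll try chelator pretreatment, wash it out, and check endocytosis with labeled dextran.
2. I'll establish a marker that reverses when iron returns. Starved fly prothoracic glands offer red heme-precursor fluorescence and elevated Alas, but I can't assume that discs do.
3. I'll bleed untagged donors raised on iron-supplemented or iron-chelated diets.
4. I'll culture discs with each hemolymph or medium alone, trying 24–48 hours and watching morphology. Fat body, which secretes transferrin, will be my positive control. Quantitative PCR should help resolve partial recovery.
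5. I'll test ferric ammonium citrate and hemolymph from transferrin-depleted donors, confirming that those donors' fat body no longer rescues.
6. I'll include discs with impaired trafficking, which should resist rescue.
7. I'll inject iron-starved larvae with loaded ferritin, iron-free ferritin, heat-denatured loaded ferritin, free iron, or buffer. If ferritin supplies iron, the intact loaded protein should help most.

The case for ferritin rests on recovery that depends on iron-fed donors, outlasts transferrin removal, and isn't reproduced by the iron salt. Even then, I won't have proved endocytosis or uptake by healthy discs. Another carrier could contribute, and injected protein could work through another organ. Any blank GFP photographs will go into my report as inconclusive.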